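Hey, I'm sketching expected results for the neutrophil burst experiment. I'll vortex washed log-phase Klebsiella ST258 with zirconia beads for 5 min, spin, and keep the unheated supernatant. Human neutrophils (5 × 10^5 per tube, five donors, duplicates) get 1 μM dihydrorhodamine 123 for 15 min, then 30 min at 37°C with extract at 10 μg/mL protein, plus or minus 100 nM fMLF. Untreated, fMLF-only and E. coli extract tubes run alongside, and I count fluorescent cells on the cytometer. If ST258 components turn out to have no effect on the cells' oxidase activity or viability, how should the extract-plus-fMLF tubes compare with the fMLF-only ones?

Dihydrorhodamine fluoresces once it is oxidised inside the neutrophil, mainly through hydrogen peroxide and myeloperoxidase, so anything that removes peroxide could dim it without touching the oxidase. Your unheated extract will contain active bacterial catalase, but 10 μg/mL of crude protein supplies roughly a unit per mL or less. That catalase stays outside the cells and is far below the hundreds of units per mL normally used to scavenge peroxide, so it should make little difference.

The extract-plus-fMLF tubes should therefore show about the same percentage of fluorescent cells as the fMLF-only tubes within each donor. Both should sit above untreated, and ST258 extract alone should stay near baseline.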